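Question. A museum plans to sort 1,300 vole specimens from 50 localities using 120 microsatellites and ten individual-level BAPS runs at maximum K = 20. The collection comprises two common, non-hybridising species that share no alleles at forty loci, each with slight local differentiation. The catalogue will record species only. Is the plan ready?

Model answer. The runs all use one analytical setting, so their agreement says nothing about what another would give. Similarly, following just one hydrogen's magnetic resonance signal can make a ranking of binding strengths look firm when, for unknown reasons, another hydrogen reverses it.

In large BAPS analyses, a modest ceiling coarsens the starting partition, and small, weakly distinct populations can be missed every time. That could happen to these voles. However, it would merge local populations within a species, leaving every catalogue entry unchanged. Forty diagnostic loci make the species split unmistakable.

Ceilings in the hundreds and a locality-level benchmark would matter for counting local populations. For this catalogue, run the plan as written, keep the best-scoring partition, and label its clusters by species.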